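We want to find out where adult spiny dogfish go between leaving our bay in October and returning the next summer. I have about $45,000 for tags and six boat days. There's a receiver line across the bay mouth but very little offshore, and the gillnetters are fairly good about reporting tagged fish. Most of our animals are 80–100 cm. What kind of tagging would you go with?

I'd put most of the money into pop-up satellite archival tags, because they report from places where you have no receivers. At roughly $4,000 each, eight would cost $32,000. Allow $3,000 for Argos fees and rigging, $7,000 for about eighteen acoustic tags, and $3,000 for several hundred dart tags and rewards.

Use the smallest archival model on fish over about 90 cm, tethered to two padded plates wired together below the first dorsal fin. Pass the front wire through the cartilage at the base of the fin spine, because wires in muscle alone can work out after six or seven months. Retention is less certain in fish as small as yours, so check the fit and clearance above the backbone on a carcass first.

Deploy in September, and program two to release in February for firm winter positions and six in May. Expect some early losses and track errors of 100 km or more, since dogfish often swim too deep for good light readings. Those large fish will also be mostly females.

Implant the acoustic tags in both sexes, choosing batteries that last at least two years, so your line records departure and return. Register the codes with your regional telemetry network to get detections from other arrays. Spend four boat days on electronic tags and two on dart tagging, and print a phone number and reward on every dart.

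If winter location matters more than the route, cheaper pop-ups that mainly report their release position would roughly double your satellite sample. I'd only go mostly acoustic if neighbouring arrays cover the likely corridor.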